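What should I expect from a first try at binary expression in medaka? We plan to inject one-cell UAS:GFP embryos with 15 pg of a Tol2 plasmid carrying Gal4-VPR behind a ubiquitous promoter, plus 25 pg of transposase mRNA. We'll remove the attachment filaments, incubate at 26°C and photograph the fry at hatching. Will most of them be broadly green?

Your readout comes after the animals have spent their entire embryonic development making an engineered regulator in many tissues. Any harm from such a protein has time to accumulate, and falls hardest on the individuals that make most. You could therefore see plenty of green early on, then get a few dim hatchlings and wrongly decide that the promoter is weak in medaka.

There is a specific reason to suspect this. In zebrafish, ubiquitous Gal4-VPR delivered at your doses kills essentially every embryo by day five. Most tolerate QF-VPR, so Gal4's DNA-binding domain is implicated. The mechanism is unknown, and medaka may behave differently.

To find out, compare both drivers under the same promoter at 1, 3, 7.5 and 15 pg, each with its matching reporter. Keep the transposase in, because leaving it out can hide the toxicity. Use about 100 embryos per condition over at least three clutches, with transposase alone and a frameshifted driver plus transposase as controls, and score health and brightness through hatching. If the problem carries over, the Gal4 groups should fail while the controls stay well. In that case, don't scale up the injections. Move to QF-VPR if it is tolerated, or test an inducible promoter.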